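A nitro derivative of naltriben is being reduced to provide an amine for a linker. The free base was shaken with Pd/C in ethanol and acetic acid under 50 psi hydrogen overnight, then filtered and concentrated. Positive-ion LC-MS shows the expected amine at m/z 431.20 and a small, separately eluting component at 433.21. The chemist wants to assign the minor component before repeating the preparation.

Each reaction changes the formula, so the possible masses follow from what was in the flask. Nitro reduction removes two oxygens and adds two hydrogens, taking 461.17 to 431.20. Stopping at the hydroxylamine leaves one extra oxygen, giving 447.19. Adding two further hydrogens to the amine gives 433.21.

When a phenolic morphinan is hydrogenated in HCl, another outcome needs checking. Chlorine can replace hydrogen, adding 34.969 − 1.008 = 33.96. That would give 465.16, with a partner at 467.16 about one-third as intense. This route requires a chlorine source, however, and a free base in ethanol and acetic acid supplies none.

The ordinary subtraction therefore applies: 433.21 − 431.20 is about two hydrogens. Because the component elutes separately, it cannot simply be an isotope peak of the target. Assign it as over-reduced amine. Opening of the ether bridge is plausible, although locating the added hydrogens requires NMR.

Keep the same catalyst and solvent, follow the next run by LC-MS, and stop once the nitro compound and hydroxylamine are gone. Purify the amine as usual.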